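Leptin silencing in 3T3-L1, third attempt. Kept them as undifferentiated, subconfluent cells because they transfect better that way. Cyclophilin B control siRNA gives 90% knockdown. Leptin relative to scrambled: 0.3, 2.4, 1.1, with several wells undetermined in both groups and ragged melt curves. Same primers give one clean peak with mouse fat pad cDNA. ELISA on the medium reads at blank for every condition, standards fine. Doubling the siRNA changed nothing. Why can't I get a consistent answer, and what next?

Your cells almost certainly aren't making enough leptin to measure. Leptin is a product of mature adipocytes and is essentially off in undifferentiated 3T3-L1. Undetermined wells, ragged melts and a blank ELISA all fit, so those ratios are noise. Your controls show that the transfection and primers work.

Differentiate first. Two days after confluence, give DMEM with 10% FBS, 0.5 mM IBMX, 1 µM dexamethasone and 1 to 10 µg/mL insulin for 48 hours, then insulin alone for two days, then ordinary medium. Use low-passage cells, and add 1 to 2 µM rosiglitazone during induction only if they differentiate poorly, since it suppresses leptin.

Before using more siRNA, compare days 0, 8 and 12 for leptin and Adipoq or Fabp4, with fat pad cDNA alongside. You want a single melt peak and a reproducible leptin Cq, ideally below about 30. Then detach the adipocytes and reverse transfect with RNAiMAX and 25 to 50 nM siRNA, or electroporate. Recheck cyclophilin B knockdown and read at 48 to 72 hours, conditioning a small volume of medium for the ELISA.

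Even mature 3T3-L1 make far less leptin than fat tissue does. If it stays near the detection limit, switch to primary adipocytes differentiated from the mouse inguinal stromal vascular fraction, again confirming expression first.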